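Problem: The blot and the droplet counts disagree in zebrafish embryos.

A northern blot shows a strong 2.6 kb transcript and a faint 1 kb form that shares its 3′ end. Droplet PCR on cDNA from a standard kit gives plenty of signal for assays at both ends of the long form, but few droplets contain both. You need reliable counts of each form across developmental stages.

Likely cause: Standard kits often contain random hexamers, which turn one transcript into several unconnected cDNAs. A pool of reverse primers does this too. Changing the priming is the most important fix.

1. Order a single gene-specific primer that binds just downstream of the 3′ amplicon.
2. Prepare fresh RNA in the cold, without vortexing. Look for an integrity number above 9, since breakage also inflates 3′-only counts.
3. Copy about 500 ng of DNase-treated RNA in a tube using SuperScript IV and only that primer.
4. Titrate the cDNA until more than 80% of droplets are negative for both targets.
5. Assemble 20 µL containing 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix and 4 mM DTT, with primers at 900 nM each and probes at 250 nM each. Raise one probe to 500 nM if they share a dye. Make droplets, seal and cycle.
6. Estimate long copies per droplet as −ln(1 − f), with f the double-positive fraction of all droplets. Divide by droplet volume and multiply by the total dilution. Read the short form from 3′-only droplets.
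7. Dilute again. A falling long share suggests accidental co-occupancy.

Verify the fix: Run full-length DNA, aiming for under about 6% partial patterns. Then check that a full-length synthetic RNA gives a Poisson-corrected intact fraction close to its electrophoresis value. Knocking down the long transcript should leave short counts unchanged.

Cautions: Support for this recipe covers nearly 3 kb in mammalian cells and liver, so embryos need validation. Absolute conversion efficiency is unmeasured, fragments without the priming site go unseen, and sequence outside the assayed span is unconfirmed.

One-step reactions with Poisson correction are an option for two-region assays on purified synthetic RNA up to about 9 kb. However, both workflows can report intact RNA as fragments, with unexplained variation among labs, so keep the RNA control whichever you use.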